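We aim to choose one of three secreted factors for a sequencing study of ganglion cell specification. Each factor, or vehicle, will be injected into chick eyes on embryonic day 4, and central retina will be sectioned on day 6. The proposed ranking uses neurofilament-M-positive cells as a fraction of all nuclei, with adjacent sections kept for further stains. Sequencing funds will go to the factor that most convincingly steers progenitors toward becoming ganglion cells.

The neurofilament-M fraction will be reported as mixed neuronal precursors and young neurons, and will not determine the ranking. At this age, central labeling includes precursors of every neuronal class. Ranking on it could commit the sequencing budget to a factor that merely increases neurogenesis. Restricting counts by shape or layer would not prevent this, because amacrine and horizontal precursors also move toward the vitreous.

First, we will match embryos by Hamburger–Hamilton stage and cut 10 µm sections 50–600 µm from the optic nerve head. Labeling changes quickly and spreads outward, so unmatched samples could reorder the candidates.

Second, we will try estimating ganglion cells with Islet1 (1:50), Prox1 (1:5,000) and choline acetyltransferase (ChAT). A blinded scorer will count Islet1-positive cells negative for both other markers. Prox1 removes horizontal cells. ChAT removes the first cholinergic amacrine cells, which lie among ganglion cells on day 6 and express Islet1 while lacking Prox1 and AP2α.

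Third, because this count has no established accuracy, every group will be checked for overlap between Islet1 and AP2α, a marker of many amacrine and some horizontal cells. Without overlap, the counts will stand. With overlap, we will restain and exclude AP2α-positive cells in all groups.

Fourth, we will divide the ganglion cell estimate by total nuclei for each embryo and calculate each factor's fold change over vehicle, with a confidence interval. We will do the same for cells expressing AP2α or Prox1, to see whether other early neurons increase equally. The embryo will be the unit of analysis.

Finally, among factors that raise the ganglion cell estimate, we will sequence the one that raises it most clearly beyond those other neurons. If all populations rise together, or no factor raises the estimate, we will hold the funds and screen new candidates.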